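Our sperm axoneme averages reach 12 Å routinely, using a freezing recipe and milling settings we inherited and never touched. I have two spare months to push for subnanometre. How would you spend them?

I'd start with processing and leave the recipe alone for now, since 12 Å suggests a sound preparation.

1. Spend three weeks on existing data. Refine tilt geometry and CTF in M or RELION, check repeat register, and use focused masks on a few protofilaments, because doublets flex.
2. Take a week to plot inverse squared resolution against log particle number. A continuing rise calls for more data, while a plateau suggests heterogeneity, alignment or sampling limits.
3. Use the second month to collect and process accordingly, at about 1.5 to 2 Å per pixel and 1.5 to 3 µm underfocus, with varied axoneme orientations.

If your thinnest lamellae clearly give better averages at equal particle counts, aim for 120 to 150 nm with a gentle final polish. If your recipe includes cryoprotectant, try less or none before collecting again and keep the lowest that reliably vitrifies, since excess costs contrast even in perfect ice.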